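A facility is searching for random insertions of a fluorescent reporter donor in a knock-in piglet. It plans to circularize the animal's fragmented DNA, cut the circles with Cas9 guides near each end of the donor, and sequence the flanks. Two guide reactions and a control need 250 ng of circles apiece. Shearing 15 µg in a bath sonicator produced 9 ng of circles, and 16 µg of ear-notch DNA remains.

The facility should try enzymatic fragmentation before sampling the piglet again.

**Question 1. Why is scaling up the first attempt a poor plan?**

At 0.06% recovery, 750 ng of circles would take 1.25 mg of DNA. Yet donor mapping uses the same circles as off-target CIRCLE-seq, whose yield can depend strongly on fragmentation. Enzymatic digestion may raise recovery to several percent, possibly by leaving more ends that accept adapters.

**Question 2. How can the staff tell whether their remaining DNA will do?**

The improvement is not well replicated, so they should measure it. They digest 4 µg in EDTA-free buffer to about 300 bp, complete the circle preparation, and divide output mass by input mass. The total DNA needed is 750 ng divided by that fraction. If recovery were 6%, they would need 12.5 µg, including the pilot, which they have.

**Question 3. Does a good yield make the insertion map reliable?**

It does not. Hits need junction PCR, and fewer than half may hold up. Insertions lacking the guide sites go undetected, while repeats and long homology arms can prevent mapping.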